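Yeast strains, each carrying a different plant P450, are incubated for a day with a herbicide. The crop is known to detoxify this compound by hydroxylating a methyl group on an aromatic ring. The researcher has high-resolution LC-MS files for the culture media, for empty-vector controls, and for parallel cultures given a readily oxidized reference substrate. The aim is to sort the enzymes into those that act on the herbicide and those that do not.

**Why is a search for the crop's metabolite insufficient?**

That metabolite is a primary alcohol, which can oxidize further during a long incubation. Alcohol and aldehyde interconvert in yeast, while the acid effectively cannot return. An active strain may therefore contain acid alone, despite the host's aldehyde reductases.

**How should the files be searched?**

Allow for any ester hydrolysis, then add 15.995, 13.979 and 29.974 Da to the resulting parent for the alcohol, aldehyde and acid. Inspect small peaks, require an excess over empty vector, and verify identities by fragmentation or standards. Acid is the leading prediction for pinoxaden with CYP81s, although the evidence covers few conditions. Other herbicides can retain their alcohol, so keep both possibilities open. Samples at 1, 3 and 6 hours may catch an alcohol that later disappears.

**A strain oxidizes the reference substrate but gives none of these products. Is the question settled?**

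No, it still needs a microsomal assay. Cells can handle one compound and conceal activity toward another, possibly through poor uptake. Microsomes also miss activities, so their negatives need testing in cells. When the assays conflict, match the doses and measure uptake.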